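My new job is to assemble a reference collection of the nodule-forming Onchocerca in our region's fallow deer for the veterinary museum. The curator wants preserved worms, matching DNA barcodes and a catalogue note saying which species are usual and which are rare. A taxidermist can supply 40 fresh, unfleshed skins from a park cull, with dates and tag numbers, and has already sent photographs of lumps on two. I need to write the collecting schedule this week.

A skin reaches a taxidermist after someone has split the tissue beneath it, so its nodules are just those that ended up on the outer side of the split. In red deer, that sorts the worms by species. O. jakutensis goes with the skin, and O. flexuosa mostly remains on the body, in the fascia of the back muscles. If fallow deer are similar, I could barcode every lump and still omit a common species. The red deer evidence is thin and may not transfer, so I need to look for myself.

My first call must therefore be to the park. I need to be present at skinning, before anything is trimmed, with matching tags on skins and bodies. I'll take deer as they come, since choosing promising ones would spoil the note on rarity.

On each skin I'll go over the inside, especially the lower back and thighs. Then I'll follow the carcass fascia from shoulder blades to sacrum and check the thighs there too. Every vial gets an animal number, a surface and a body region. Anything I can't inspect goes down as unexamined. The curator wants only nodule formers, so I can skip skin digestion.

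I'll name worms from both surfaces using morphology plus nd5 or cox1, because where a worm sat doesn't establish what it is. A table of species by surface will then show whether this park's skinning separates them.

For the catalogue, I'll divide the deer positive for each species by those fully examined. If one never appears among n deer, its upper 95% limit is about 3/(n × s), with s being my chance of detecting an infection, an assumption I must state. Should I get only skins, s for O. flexuosa might be almost zero. I would then give no limit, list the confirmed species, and write that O. flexuosa could still be common pending carcass inspection.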